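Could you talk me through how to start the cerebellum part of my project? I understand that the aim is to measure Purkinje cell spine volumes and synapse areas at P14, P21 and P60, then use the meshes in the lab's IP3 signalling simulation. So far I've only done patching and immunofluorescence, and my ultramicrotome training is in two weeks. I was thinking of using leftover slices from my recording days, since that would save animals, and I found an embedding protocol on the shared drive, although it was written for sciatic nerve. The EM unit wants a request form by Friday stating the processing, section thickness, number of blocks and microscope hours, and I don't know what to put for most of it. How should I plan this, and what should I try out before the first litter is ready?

Plan on perfused animals, three per age, because slicing and recording alter spines. Immersion fixation and dehydration can also shrink heads while sparing synapse areas, inflating simulated concentrations. This varies with preparation, so check each against high-pressure frozen cerebellum before rescaling meshes. Replace the nerve protocol, designed for myelin, with the unit's brain protocol.

On the form, provisionally request 2% formaldehyde and 2.5% glutaraldehyde fixation, reduced osmium, en bloc uranyl acetate and epoxy embedding. Put 18 blocks (two per animal, one as backup), series of 100 sections at 50 nm, and 60 TEM hours, to be revised after a pilot. Ask about block-face SEM or staff sectioning, since reliable ribbons can take months to learn.

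Before the litter arrives, confirm your approval covers perfusion and practise embedding and cutting on leftover slices. Then take one perfused animal through to a mesh that runs in the simulation. Keep lobule and molecular layer depth consistent across ages.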